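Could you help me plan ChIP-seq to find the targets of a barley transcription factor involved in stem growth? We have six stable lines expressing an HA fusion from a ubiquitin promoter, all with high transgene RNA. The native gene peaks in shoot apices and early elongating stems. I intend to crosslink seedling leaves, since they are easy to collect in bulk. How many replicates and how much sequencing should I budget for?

Settle the tissue before budgeting. Leaves may degrade your factor despite abundant RNA, leaving nothing to immunoprecipitate at any sequencing depth.

First blot apices with their underlying nodes, early elongating stems and leaves, each beside its nontransgenic counterpart. Choose your line using stage-matched tissue that shows the protein, then collect three ChIP replicates from that tissue, with inputs. Sow extra siblings, because dissection destroys shoots.

If leaves are blank, compare their living protoplasts after zero, two and four hours in 50 µM MG132 or DMSO. A band exclusive to MG132 points toward proteasomal removal.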